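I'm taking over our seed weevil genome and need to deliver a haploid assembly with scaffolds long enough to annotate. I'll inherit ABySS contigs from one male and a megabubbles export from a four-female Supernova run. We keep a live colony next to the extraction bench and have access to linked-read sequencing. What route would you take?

Most people would fret about DNA degrading in storage, but a live colony lets you extract it fresh. What catches my eye is that you want one copy of everything, while one of your ingredients keeps two. Merging tools can preserve such doubles, since they don't know that the two are interchangeable. The megabubbles file contains both haplotypes wherever phasing succeeded, so using it would tend to lengthen your genome and inflate its gene count.

That holds even if it only guides the scaffolding of clean contigs: expect spurious duplicates of many or most complete BUSCO marker genes. Sequence one weevil instead, choose the pseudohap2 export, and keep a single pseudo-haplotype. Before calling it nonredundant, examine it for three signs of lingering alleles: duplicated BUSCOs, half-depth regions, and a length above that individual's k-mer estimate, leaving out scaffolds under 250 bp. If they indicate extra copies, run Purge Haplotigs, examine it again, and scaffold with the purged version.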